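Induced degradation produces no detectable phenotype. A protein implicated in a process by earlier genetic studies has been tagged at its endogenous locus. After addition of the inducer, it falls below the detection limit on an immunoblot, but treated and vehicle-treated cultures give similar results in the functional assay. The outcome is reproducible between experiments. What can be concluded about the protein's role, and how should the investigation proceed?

You can conclude only that this depletion does not change this readout under these conditions. First compare the vehicle-treated cells with the untagged parent and a null or knockdown in the same experiment, because equal results can mean both cultures are normal or both are defective.

1. If the vehicle-treated cells already resemble the null, the tag or basal degradation has compromised the protein. This can affect a demanding assay while other phenotypes still respond to inducer. Test the tagged allele without the degradation machinery where possible, and use a tighter system such as AID2 if the defect disappears. If it remains, shrink or move the tag. A fluorescent protein's bulk can impair the target, so if one is included, try just a minimal degron and a short epitope such as HA. Small tags can interfere too, so repeat the parental comparison.
2. If they resemble the parent and the null is defective, residual protein may suffice. A blot can miss a few percent, so establish its limit with a dilution series and use an antibody against the protein itself to look for untagged isoforms. Combining the degron with transcriptional repression deepens depletion.
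3. If deeper depletion does nothing, consider timing. The protein may act earlier, or its products may persist, so deplete before the process starts and follow several cell cycles.
4. If the null also looks normal, check the assay with a known inhibitor and reproduce the original study's conditions. Then consider paralogue redundancy or a background mutation in the original mutant.

With a functional tagged allele, thorough depletion and a sensitive assay, you can reasonably report that the protein is not acutely required. A knockout with rescue is the fallback for testing a longer-term role.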